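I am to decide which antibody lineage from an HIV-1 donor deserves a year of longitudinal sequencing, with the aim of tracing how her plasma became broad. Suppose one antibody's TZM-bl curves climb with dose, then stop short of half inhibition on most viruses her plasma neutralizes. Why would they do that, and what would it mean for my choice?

Nobody knows why such curves stall. I do know that an antibody can behave this way while following its donor's plasma across strains, and that ranking by IC50 would count its activity as resistance. So I need absolute IC20s, the concentrations giving 20% inhibition, throughout the panel. I'll trust calls only where an irrelevant antibody stays under 20%, and check that weak neutralizers don't turn broad. Then I'll compare with plasma ID50s. If the positives overlap and the rank correlation is strongly negative, I'll put this lineage forward for sequencing and keep looking for other specificities.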